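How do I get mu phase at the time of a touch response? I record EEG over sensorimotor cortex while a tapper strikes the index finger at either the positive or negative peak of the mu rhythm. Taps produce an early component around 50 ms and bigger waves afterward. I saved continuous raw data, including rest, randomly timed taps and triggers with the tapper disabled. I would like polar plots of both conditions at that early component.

Most people would reach for filtfilt followed by hilbert, then read the angle at 50 ms. That can give beautifully opposite plots at the tap and nearly overlapping plots at the component, even though the tapper fired exactly as intended.

The likely cause is that a zero-phase filter looks ahead, mixing your bigger late waves into earlier samples. Both conditions acquire the same added vector. In the condition opposing it, amplitude falls with little phase change until the added vector wins and the angle flips. That is why good onset plots guarantee nothing later.

The essential fix is to end the data at the moment you are asking about.

1. Find mu frequency f in the resting spectrum with its 1/f background subtracted. Find component latency L, in seconds, from the random taps.
2. Taking peaks as 0°, expect a phase at L of onset phase + 360° × f × L. To aim future taps, subtract that advance from the phase you want, modulo 360°.
3. Use the endpoint-corrected Hilbert transform on unfiltered windows stopping at the tap and at L. Take the FFT, set negative-frequency bins to zero, and double the positive bins. Multiply by a causal 0.75f–1.25f band-pass filter's complex response, take the inverse FFT, and read the last point's angle.
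4. Score your timing at the tap by averaging exp(i × (measured − target)), using radians. The angle is bias and the length is consistency. Reusing your online estimator makes both look better than they are.
5. Draw the polar plots from the causal angles at L. Expect nearly opposite means, which mainly show where mu was heading beforehand.

The evidence comes from loud sounds and strong alpha, and weak tap responses should cause less convergence. Test your case by overlaying both estimates through time, looking for the dip and flip. Also add your average random-tap response to the disabled-tapper trials and analyze them both ways. Any convergence this creates has occurred without a reset.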